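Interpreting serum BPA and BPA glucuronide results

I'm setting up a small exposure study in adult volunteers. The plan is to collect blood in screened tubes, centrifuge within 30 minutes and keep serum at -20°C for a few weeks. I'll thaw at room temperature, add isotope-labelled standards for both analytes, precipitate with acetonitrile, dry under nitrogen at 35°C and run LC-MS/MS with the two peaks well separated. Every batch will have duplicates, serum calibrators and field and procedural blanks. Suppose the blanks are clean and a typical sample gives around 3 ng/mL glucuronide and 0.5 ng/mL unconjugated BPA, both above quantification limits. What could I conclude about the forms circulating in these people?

The comparison is best made in moles. Glucuronide at 3 ng/mL is about 7.4 nM, and BPA at 0.5 ng/mL is about 2.2 nM, so the unconjugated form makes up roughly 23% of the two combined.

One risk is hydrolysis after collection. Blanks contain no glucuronide to hydrolyse, and standards added after thawing cannot correct earlier losses. However, explaining the free BPA this way requires nearly a quarter of the original glucuronide to break down. This is a chemically stable phenolic glucuronide, and serum has little glucuronidase activity at its own pH. Prompt separation, freezing, acetonitrile precipitation and drying at 35°C should cause far less conversion than that. Cleavage in the ion source would appear at the glucuronide's retention time, so the separation deals with it. A serum aliquot spiked with glucuronide alone and carried through storage would document the stability.

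Another risk is that samples pick up BPA that the blanks miss. Only 0.5 ng per millilitre is needed, and the error would not cancel if the field blanks bypassed the needle and tubing, or were water, which extracts plastics differently from serum. This deserves attention because ordinary oral exposure leaves only around 1% or less of circulating BPA unconjugated. Screened tubes and clean field and procedural blanks make contamination unlikely, provided those blanks used a serum-like matrix and the whole collection path. Separate labelled standards and serum calibrators should adequately correct differences in recovery and ionisation.

On that basis, the results support both forms being present in serum at sampling, with glucuronide predominating by about six to one by mass, or three to four to one in moles. The unconjugated share is unusually high for dietary exposure and merits confirmation in fresh draws, but it does not establish an exposure route. It also includes protein-bound BPA, and it is not a fraction of total BPA, because sulfate conjugates were not measured.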